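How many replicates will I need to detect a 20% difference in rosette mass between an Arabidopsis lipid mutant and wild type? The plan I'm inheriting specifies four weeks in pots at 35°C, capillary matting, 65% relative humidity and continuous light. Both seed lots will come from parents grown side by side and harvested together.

Seed history often confounds such comparisons, but these lots will be matched. I'm less comfortable with keeping a normal humidity setting at an abnormal temperature. The hotter air is, the further from saturation a given percentage leaves it, and the faster it draws water out of things.

Here that shortfall is nearly 2 kPa. Wet matting probably won't help if uptake through the roots is the slow step. Both genotypes could stall, shrinking the difference I'm after, and more replicates would just measure an artificially poor tolerance more precisely.

Before any power calculation, then, I'll set 80% humidity or higher. Potted Arabidopsis needs that for sustained growth above roughly 32°C, and with it can grow even at 36°C. Evidence for the exact cutoff is thin, so I'll pilot about ten pots per genotype, checking humidity at canopy level and adding a humidifier if necessary. Once wild type is steadily producing leaves, the variance in those humid pots' final masses will set my replicate number.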